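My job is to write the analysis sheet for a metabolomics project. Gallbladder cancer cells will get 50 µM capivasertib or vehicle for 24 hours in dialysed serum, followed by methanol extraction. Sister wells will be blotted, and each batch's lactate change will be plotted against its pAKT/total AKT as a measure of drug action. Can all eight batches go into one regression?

Before pooling anything, I notice that the horizontal axis is scaled to something measured after treatment. If treatment shrinks the yardstick, whatever is measured with it seems to grow. Tendon collagen does this: glycation shortens the fibrils' starting spacing, so they seem to stretch further even when they finish where controls do.

My yardstick is total AKT. Halving it would double a batch's score without any extra pAKT, so the regression could relate lactate to protein loss while I called it phosphorylation.

This dose and duration can lower total AKT in these cells, so the sheet needs separate columns for pAKT, total AKT and pS6, each divided by actin and then by matched vehicle. A batch enters the analysis if loading is even and pS6 falls, backed by pGSK3β, whether or not AKT drops. I will plot lactate against that downstream reduction. About three pilots, run before any metabolite measurements, will fix the cutoffs and tell me whether pAKT makes its usual rise here or goes the other way.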